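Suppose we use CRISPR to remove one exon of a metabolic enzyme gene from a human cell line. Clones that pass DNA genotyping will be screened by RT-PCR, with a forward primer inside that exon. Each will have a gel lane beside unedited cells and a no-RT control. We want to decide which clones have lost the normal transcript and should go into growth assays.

Rejecting every clone with a band could throw away correct edits. To see why, count the templates that can carry both primer sites:

Product = parental RNA product + retrocopy RNA product + DNA product.

A retrocopy is a spliced message reinserted elsewhere in the genome, so it retains exon junctions. DNase and a blank no-RT control deal with the third term. A complete deletion removes the first. Nothing has removed the second, which is why true mouse Rap1a knockouts still give a band. How often this affects human genes is unsettled.

Because the first two products can have the same length, we must separate them by sequence. When designing primers, search human assemblies with the spliced mRNA and list the bases distinguishing intronless matches from the parent. Sequence any clone's RT-dependent band beside the unedited product, subcloning if the trace is mixed.

Parental bases mean the first term remains, so check that clone for contamination, misgenotyping or incomplete deletion. If only copy variants appear, take it into the growth assays.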